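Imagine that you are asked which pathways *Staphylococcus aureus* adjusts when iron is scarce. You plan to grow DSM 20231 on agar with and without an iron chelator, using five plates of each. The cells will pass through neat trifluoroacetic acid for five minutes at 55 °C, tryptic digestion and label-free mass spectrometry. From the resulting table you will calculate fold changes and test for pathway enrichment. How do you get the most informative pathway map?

The words to underline are "trifluoroacetic acid", next to "DSM 20231 on agar". From those cells, that preparation yields about two thirds fewer peptide identifications than bead-beating.

Think about what follows. Pathway tests rest on quantified proteins, and those rest on peptides. A protein with no identified peptides never enters your table, however strongly it responds to iron. Meanwhile, the lysate produces no colonies and its protein content seems reasonable, so you might blame a sparse map on the biology. Your most important decision therefore comes well before the statistics, and it is to use a bead-beating workflow.

Start with as many cells as there are in 2 mL at an OD600 of one. After a PBS wash, put them in 500 µL of 2% SDS for ten minutes at 95 °C. Now add 0.1 mm silica beads and shake at 6.5 metres per second. You want three cycles, each lasting 45 seconds, with rests of 90 seconds. Centrifuge at 10,000 × g for five minutes, retain the supernatant, and plate to make sure it is inactivated.

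Next you need a second kind of bead, the magnetic SP3 kind. In 70% ethanol, load 20 µg of protein onto 150 µg of them. Wash four times, using 80% ethanol for the first three and acetonitrile for the last. Reduce and alkylate for an hour at 37 °C in 100 µL of pH 8.5 buffer made of 100 mM HEPES, 10 mM TCEP and 50 mM chloroacetamide. Add one part trypsin to fifty parts protein, leave it overnight at 37 °C, then acidify and clean the peptides on C18.

Do this for all ten plates and inject equal amounts. Then calculate your fold changes and run the enrichment test, with the proteins you actually quantified as the background.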